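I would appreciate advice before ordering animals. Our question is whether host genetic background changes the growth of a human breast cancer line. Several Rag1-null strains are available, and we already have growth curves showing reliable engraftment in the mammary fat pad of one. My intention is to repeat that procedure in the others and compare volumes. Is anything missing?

Every tumor in your plan sits in the fat pad, where strains can look alike despite supporting quite different subcutaneous growth. The flank has its own blind spot: with the very same line, a stromal gene's effect may be detectable only in mammary tissue. These patterns rest on limited evidence, so pilot your line in both places and use the variance to choose group sizes.

Order females of one age, including NOD, BALB/c and C57BL/6, and randomly divide each strain between flank and fourth fat pad. Start everyone at 2.5 million cells in 100 µL of phosphate-buffered saline. Leave out Matrigel unless it is essential, as it might obscure stromal differences.

Record length × width²/2 for four weeks, planning the main comparison near day 21. Fit log volume to strain, site, time and their interactions, with a random mouse effect, and test strain by site directly. NOD versus C57BL/6 in the flank checks whether your assay can detect a host effect. Present ratios and confidence intervals by site, and attach the site, dose and time to any finding of no difference.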